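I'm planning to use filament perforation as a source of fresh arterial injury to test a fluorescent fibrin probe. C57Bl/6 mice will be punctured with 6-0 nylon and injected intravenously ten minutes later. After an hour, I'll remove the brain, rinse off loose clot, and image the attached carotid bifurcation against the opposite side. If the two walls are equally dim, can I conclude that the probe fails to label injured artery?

Only if you know that there is an injury in the picture. At present its position is inferred from where a hidden instrument ought to travel. A rigid strand sent along a crooked path can puncture it partway, leaving the expected target unharmed.

Your filament meets a sharp curve in the internal carotid just inside the skull. In this strain it usually appears to exit around there, probably because it cannot turn. That segment may remain in the head when you take the brain. You could be comparing two unpunctured bifurcations, and discarding a probe that works.

Image the entire intracranial carotid, since the site differs from mouse to mouse. Ease the brain away until you can see the carotid canal, and sever the artery flush with its inner opening. Keep the bifurcation, a middle cerebral stump and the proximal anterior cerebral artery, and take the same length from the other side. After imaging, section from the proximal end to locate the tear independently of fluorescence, checking the stump in the bone if you find none. Count a dim signal against the probe only where you have confirmed a breach.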